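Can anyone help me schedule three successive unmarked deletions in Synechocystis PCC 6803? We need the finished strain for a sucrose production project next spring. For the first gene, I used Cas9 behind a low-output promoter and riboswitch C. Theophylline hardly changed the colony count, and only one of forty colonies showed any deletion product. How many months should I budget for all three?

Rebuild before scheduling. You probably induce too little Cas9 to edit roughly twenty chromosome copies, and riboswitch C leaks despite being weak. Combine a strong promoter with a tight switch: Ptrc, its 5′ untranslated region, the constant region and riboswitch B. Add PnrsB driving LVA-tagged MazF so that nickel can clear the plasmid between deletions. Allow 10–14 days per induction on 0.25 mM theophylline, plus transformation, genotyping and curing. Few loci have been tested, so time one complete deletion, confirm that the wild-type allele is gone, and budget from that.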